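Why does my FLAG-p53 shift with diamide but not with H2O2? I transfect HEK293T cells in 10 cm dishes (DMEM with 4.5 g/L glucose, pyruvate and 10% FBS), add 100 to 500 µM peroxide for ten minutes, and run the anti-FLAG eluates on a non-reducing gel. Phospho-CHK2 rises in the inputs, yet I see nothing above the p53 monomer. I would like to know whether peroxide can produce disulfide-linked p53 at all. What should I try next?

Most people would first treat in PBS, assuming that serum and pyruvate are consuming the peroxide. That does not restore these bands, and your phospho-CHK2 already shows that peroxide is reaching the cells.

Change the growth medium instead. Culture them in DMEM with 1 g/L glucose, 10% FBS and 2 mM glutamine, then add H2O2 in low-glucose medium too. This can take p53 complexes from nearly invisible to about the strength of your diamide lane. The likely, though untested, reason is that abundant glucose provides NADPH for rapid disulfide removal.

Adaptation time is unsettled and the supporting blots are few, so compare overnight with several days, and keep your present medium alongside. Include untreated and 200 µM diamide dishes in each, and keep your early harvest. Before lysis, apply 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, and put 100 mM iodoacetamide in the lysis buffer. Genuine complexes will collapse with DTT.

If peroxide still gives nothing, try glucose oxidase for continuous exposure, expecting weaker bands than with diamide.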